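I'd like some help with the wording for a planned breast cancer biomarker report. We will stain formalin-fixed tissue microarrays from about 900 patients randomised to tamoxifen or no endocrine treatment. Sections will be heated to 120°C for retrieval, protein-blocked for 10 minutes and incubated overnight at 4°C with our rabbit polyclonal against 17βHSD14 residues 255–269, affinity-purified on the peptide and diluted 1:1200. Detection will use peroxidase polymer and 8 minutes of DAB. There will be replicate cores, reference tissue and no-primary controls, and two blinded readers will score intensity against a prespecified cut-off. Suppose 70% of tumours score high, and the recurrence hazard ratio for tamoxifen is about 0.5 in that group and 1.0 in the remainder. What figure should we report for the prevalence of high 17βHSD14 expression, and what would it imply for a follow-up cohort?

I start with 70% of about 900, which is roughly 630 patients, with a 95% confidence interval of about 67–73%. What I need to decide is whether the staining could make that figure misleading.

Could the antibody be sticking to something else? If the stock is roughly 0.1–1 mg/ml, the working concentration is about 0.5–5 nM. That favours high-affinity binding, while weak interactions in the micromolar range would occupy well under 1% of their sites and tend to wash off. Peptide purification also removes most irrelevant antibodies. An abundant cross-reacting protein remains possible, and no-primary controls cannot exclude one, but it would have to push many tumours across the cut-off. Nothing here points to that, and uniform background would not readily separate patients by tamoxifen benefit. I would still document specificity on fixed cell pellets with and without the protein, since the treatment association cannot identify the antigen.

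Could the DAB saturate? Eight minutes is an ordinary development time, and saturation mainly compresses differences among the darkest cores, which already count as high. The 30% scoring lower show that the assay retains contrast around the threshold.

I would report 70%, worded as: "High 17βHSD14 expression, defined by immunohistochemical intensity above a prespecified cut-off, was found in 70% of evaluable tumours (95% CI approximately 67–73%)." A comparable follow-up cohort, using the same antibody, protocol and cut-off, should yield about 700 high and 300 low tumours per 1,000. The hypothesis to test is that tamoxifen roughly halves the recurrence hazard in the high group, with little benefit in the rest. I would power that study for the treatment-by-marker interaction, accounting for oestrogen receptor status, with events in the smaller low group likely to be limiting.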